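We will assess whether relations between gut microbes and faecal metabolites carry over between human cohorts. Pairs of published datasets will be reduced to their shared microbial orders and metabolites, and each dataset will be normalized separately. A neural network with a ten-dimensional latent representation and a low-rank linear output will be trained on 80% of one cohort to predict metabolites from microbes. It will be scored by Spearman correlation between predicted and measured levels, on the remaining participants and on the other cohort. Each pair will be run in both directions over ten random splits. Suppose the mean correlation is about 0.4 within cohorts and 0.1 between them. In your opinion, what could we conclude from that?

The useful feature of your comparison is that the same trained model, with the same shared features, is scored on unseen people in both cases. One could worry that the ten-dimensional bottleneck or low-rank output causes the drop, but those constraints also apply where it reaches 0.4, and ordinary overfitting would already have lowered that score. The network might extrapolate badly, yet that requires the datasets to differ in the first place. Another model could shift the numbers, but is unlikely to erase a gap this large that persists across pairs and directions. A ridge regression would be a cheap comparison.

The larger question is what changes along with the participants. Published cohorts differ in diet, disease and medication, and also in stool handling, DNA extraction, sequencing and metabolomics platform. Separate normalization and Spearman scoring, taken per metabolite across people, remove much of the simple difference in scale. They do not cancel taxon-specific biases, differing detection limits or mismatched metabolite identities. An order can also contain different species in different cohorts. These effects could plausibly account for a good part of the gap, which limits how you explain it, although the failure to transfer remains real. Running both directions helps here: if a cohort predicts its own held-out participants well but is poorly predicted from elsewhere, noisy measurement alone is an inadequate explanation.

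I would conclude that order-level composition predicts faecal metabolites moderately within a cohort, and that the learned relations carry over only weakly between these datasets. Within-cohort validation therefore substantially overstates performance in a new study. You could not say how much of that reflects biology rather than measurement, or that the underlying microbial chemistry differs between populations. I would also report results by metabolite and cohort pair, since a mean of 0.1 may hide a few relations that transfer well.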